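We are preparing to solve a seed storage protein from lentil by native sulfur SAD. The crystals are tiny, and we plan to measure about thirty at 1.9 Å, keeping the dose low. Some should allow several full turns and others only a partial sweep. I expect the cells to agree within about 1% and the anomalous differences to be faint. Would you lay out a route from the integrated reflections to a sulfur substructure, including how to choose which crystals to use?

Begin by merging every crystal's unmerged intensities in phenix.scale_and_merge, before you select among them. The merging program can determine whether a weak sulfur signal survives. With Ric-8A crystals that have little radiation damage, AIMLESS near its defaults gives almost no correct sites, while Phenix gives about 90% of them from the same input. That advantage is unproven for your lentil protein, so use it as your starting point and check it in steps 3 and 5.

1. Export unmerged reflections with consistent indexing and with Friedel mates distinguishable. Do not pass them through BLEND's synthesis mode, which merges with AIMLESS.

2. Run phenix.scale_and_merge on the whole collection. Reduce minimum_datafile_fraction from 0.30 to 0.05 to retain your partial sweeps.

3. Inspect the half-set anomalous correlation of the pooled data by resolution. A value near zero for one crystal is no reason to remove it. Prefer a subset only if it is clearly better than the full merge.

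4. Prepare the data with SHELXC and place the resolution limit where d″/σ falls to about 1.3–1.4. Run as many as 10,000 SHELXD trials.

5. Plot CCall against CCweak and look for a group of high scores detached from the rest. Test its sites by density modification in both hands, accepting them when one hand gives interpretable protein density.

6. If the correlation is good but the search fails, try another search, such as PRASA or phenix.autosol, before giving up on the merge.

If the Phenix merge itself is weak, more measurements are justified. Ric-8A solves with multiplicity around 250 or more and overall I/σ above about 125, as Phenix reports them with Friedel mates separate. Those figures are only a rough guide, since crystal quality may count as much as repetition. In that event, collect long, low-dose helical sweeps from your best crystals and add them to the pool.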